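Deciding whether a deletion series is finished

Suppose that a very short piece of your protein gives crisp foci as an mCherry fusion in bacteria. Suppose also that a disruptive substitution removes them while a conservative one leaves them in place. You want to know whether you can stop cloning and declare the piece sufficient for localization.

Change the tag first, because those substitutions test only necessity. The peptide TlsN passes them in liquid-grown E. coli, yet loses nearly all its foci when monomeric superfolder GFP replaces mCherry. For other fragments, where this dependence is unconfirmed, start with three superfolder GFP fusions: the monomer (arginine 206), dimerizing R206A and dimerizing N149Y. Either dimer returns TlsN to the poles. Match linker, vector and induction, then count cells with foci. Declare sufficiency if the monomer localizes. If only the two dimers do, declare the piece sufficient when dimerized.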